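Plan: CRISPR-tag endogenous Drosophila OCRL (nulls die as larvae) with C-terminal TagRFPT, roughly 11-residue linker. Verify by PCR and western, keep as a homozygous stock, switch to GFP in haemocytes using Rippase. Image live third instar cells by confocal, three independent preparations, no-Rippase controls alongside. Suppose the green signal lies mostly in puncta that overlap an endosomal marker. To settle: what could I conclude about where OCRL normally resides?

The first thing I would ask of a C-terminal fusion is whether it still works, since OCRL's C-terminal ASH and RhoGAP-like domains help target it to membranes. Your design already contains a strong test. Nulls die as larvae, so a healthy homozygous stock, with the tagged allele as its only source of OCRL, shows that the fusion supplies the essential function. The western should establish that this is full-length fusion, rather than OCRL freed by cleavage. A subtle defect could remain, but gross inactivation or wholesale mistargeting is hard to reconcile with that stock.

Strictly, viability tests the TagRFPT version, whereas you will image GFP. However, the swap puts a similarly sized barrel at the same terminus under the same endogenous regulation, so it is unlikely to create a new targeting defect. Similar red puncta in your no-Rippase haemocytes, with comparable cell and endosome morphology after switching, would cover that small gap.

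Haemocytes are also phagocytic and can contain autofluorescent granules or fluorescent protein awaiting degradation, either of which might overlap an endosomal marker. Your no-Rippase cells, imaged at the same settings, reveal autofluorescence and bleed-through from the red tag or the marker. Degradation is a poor explanation for most of the green signal, because GFP is largely quenched in acidic lysosomes and you are imaging live at native expression.

If the green puncta depend on Rippase and recur across your three preparations, you can reasonably conclude that OCRL normally concentrates on or at endosomal compartments in third instar haemocytes. Name the compartment only as precisely as your marker allows. The result leaves room for a diffuse cytosolic pool or smaller pools on other membranes, and it applies to this cell type and stage, but the tag gives you no good reason to distrust the endosomal localisation.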